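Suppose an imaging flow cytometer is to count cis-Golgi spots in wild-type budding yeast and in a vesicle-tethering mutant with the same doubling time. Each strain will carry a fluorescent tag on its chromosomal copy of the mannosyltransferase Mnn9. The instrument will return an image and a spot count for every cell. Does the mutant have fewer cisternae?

Each counted spot requires a tagged strain, a cisterna, and enough marker there to be detected. A mutation could affect any of these. In normally growing ecm9Δ yeast, on limited evidence, Anp1 and Mnn9 are hard to tag and reduced in purified Golgi, so check your own mutant.

Tag MNN9 and a tolerant locus, such as SEC7, in both strains together. If only mutant MNN9 fails, try another marker or tag. Then compare total and punctate fluorescence, because dim spots go uncounted. Report fewer cisternae only if a second cis marker that is not a glycosyltransferase agrees.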